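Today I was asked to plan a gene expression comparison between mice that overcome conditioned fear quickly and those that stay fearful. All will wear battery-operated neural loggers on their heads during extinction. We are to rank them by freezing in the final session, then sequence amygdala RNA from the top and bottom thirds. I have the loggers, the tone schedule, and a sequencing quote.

Everything depends on that ranking. My "fearful" mice might simply be those resting their loggers on the floor, and reviewing the footage could not separate that from freezing. How often this happens is poorly documented, so I will check before committing animals. I will compare full-session side views of habituated, unshocked mice with and without loggers. Propping, or immobility beyond normal daily variation, means lightening the assembly and retesting. If posture will not normalize, I will rank and sequence a separate cohort, trained identically without loggers.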